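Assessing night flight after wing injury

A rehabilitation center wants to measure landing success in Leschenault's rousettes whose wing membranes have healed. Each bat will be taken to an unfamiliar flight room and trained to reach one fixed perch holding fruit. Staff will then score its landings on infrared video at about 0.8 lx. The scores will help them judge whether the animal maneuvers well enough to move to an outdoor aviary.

These large-eyed bats are new to the room, so a poor score could reflect ignorance of the perch's location as easily as a weak wing. Their close relative, the Egyptian fruit bat, may fail to learn a perch in near darkness yet use it well there after learning it in the light. Training entirely at assessment brightness could therefore make a sound flier look impaired.

Teach the location at about 28 lx. Fix and mark the perch, place screened fruit elsewhere to control for scent, and allow exploration until the bat feeds. Release it from assorted positions, with three-minute rests after landings, until it attains 80% success on two consecutive days. Next, lower the light to 0.8 lx without rearranging anything, and retrain to that level before formal scoring. Count repeated approaches that end in a landing, noting direct landings separately. Refer persistent failures for veterinary review.

Evidence is sparse even for Egyptian fruit bats, and extending it to this species is an inference. Check the procedure with uninjured rousettes first, and do not assume it suits less visual bats.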